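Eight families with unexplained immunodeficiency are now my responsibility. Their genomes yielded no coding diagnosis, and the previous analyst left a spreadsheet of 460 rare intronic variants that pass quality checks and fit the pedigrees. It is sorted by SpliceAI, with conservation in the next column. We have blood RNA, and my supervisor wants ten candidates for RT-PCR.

A variant can destroy a working branchpoint and still score zero in SpliceAI. The bottom of this spreadsheet could therefore hold an answer, wherever I draw the line. The conservation column won't reliably reveal it, because functional branchpoints need not be conserved.

I'll compare all 460 rows with pooled experimental and predicted branchpoints lying 3–100 bases ahead of acceptors. Any substitution or deletion reaching the branchpoint, −1 or −2 goes on a new tab, with care over strand and deletion endpoints. At the top will be complete motif deletions and hits at the branchpoint or −2, especially when the intron has no alternative site.

Another tab will hold changes that introduce an acceptor dinucleotide between the branchpoint and the normal acceptor, since even a weak one can interfere.

Each tab gets a share of the ten assays beside the high scorers, guided by the pedigrees and immune phenotypes. SpliceAI will have no say in the merged order. I'll design primers for both skipping and retention, and warn my supervisor to expect plenty of normal results.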